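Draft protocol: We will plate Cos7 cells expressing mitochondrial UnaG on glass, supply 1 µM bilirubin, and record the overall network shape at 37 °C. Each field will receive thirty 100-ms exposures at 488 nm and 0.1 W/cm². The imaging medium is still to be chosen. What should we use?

Comments: Blue light on live UnaG cells recalls single-molecule imaging, where oxygen shortens each flash and probably drives the damage that freezes cells. There, glucose oxidase and catalase with bilirubin give brighter events and protect the sample.

Those problems require heavy illumination, around 300 W/cm² for minutes. Your intensity is 3,000 times lower, and your whole dose equals one millisecond of that light. You also collect light from many molecules together, so no individual flash has to clear a threshold. Ordinary oxygenated medium is the right choice.

1. Warm phenol-red-free DMEM and add the bilirubin.
2. Keep the dish in the usual air and CO₂ mixture.
3. Take the thirty exposures as planned.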